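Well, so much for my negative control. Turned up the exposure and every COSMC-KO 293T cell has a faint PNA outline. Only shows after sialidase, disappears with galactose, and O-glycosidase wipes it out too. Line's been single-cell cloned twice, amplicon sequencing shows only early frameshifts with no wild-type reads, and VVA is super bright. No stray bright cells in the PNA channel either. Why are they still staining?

They're most likely still making a little real core 1, probably with help from COSMC2. Your enzyme controls point to sialylated T antigen, and the cloning, sequencing and uniform staining argue against wild-type contamination. I'd consider three sources, in this order:

1. COSMC2, a close homolog of COSMC, appears to be an inefficient backup chaperone for T-synthase (C1GALT1) in 293 cells. The enzyme is still made even with every COSMC allele disrupted, and trace activity would give faint PNA alongside bright VVA. Knocking out C1GALT1 should remove it.
2. Serum glycoproteins such as fetuin carry sialylated core 1 and can stick to cells. Several days in serum-free medium, with a glycoprotein-free blocker for staining, should reduce that signal.
3. An early frameshift may allow a downstream restart, leaving weakly active COSMC. Deleting the whole coding region would address this, but I'd only bother if the mechanism matters.

The serum-free comparison is quickest. The decisive test is to target C1GALT1 and, separately, COSMC2 in this clone and compare sialidase-treated cells by PNA flow after 7 to 10 days. Use guides and genotyping primers that distinguish COSMC2 from COSMC. Edited pools will do, since you're looking for a population that drops to the galactose-control level. A drop in both implicates COSMC2, while a drop only after targeting C1GALT1 suggests the enzyme is folding some other way.

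Your line remains a useful control if it's far below parental at the same, unsaturated exposure. Describe it as strongly reduced in core 1, and use sialidase plus O-glycosidase as your staining baseline, or a PNA-verified C1GALT1 knockout or COSMC/COSMC2 double knockout when you need a true genetic negative.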